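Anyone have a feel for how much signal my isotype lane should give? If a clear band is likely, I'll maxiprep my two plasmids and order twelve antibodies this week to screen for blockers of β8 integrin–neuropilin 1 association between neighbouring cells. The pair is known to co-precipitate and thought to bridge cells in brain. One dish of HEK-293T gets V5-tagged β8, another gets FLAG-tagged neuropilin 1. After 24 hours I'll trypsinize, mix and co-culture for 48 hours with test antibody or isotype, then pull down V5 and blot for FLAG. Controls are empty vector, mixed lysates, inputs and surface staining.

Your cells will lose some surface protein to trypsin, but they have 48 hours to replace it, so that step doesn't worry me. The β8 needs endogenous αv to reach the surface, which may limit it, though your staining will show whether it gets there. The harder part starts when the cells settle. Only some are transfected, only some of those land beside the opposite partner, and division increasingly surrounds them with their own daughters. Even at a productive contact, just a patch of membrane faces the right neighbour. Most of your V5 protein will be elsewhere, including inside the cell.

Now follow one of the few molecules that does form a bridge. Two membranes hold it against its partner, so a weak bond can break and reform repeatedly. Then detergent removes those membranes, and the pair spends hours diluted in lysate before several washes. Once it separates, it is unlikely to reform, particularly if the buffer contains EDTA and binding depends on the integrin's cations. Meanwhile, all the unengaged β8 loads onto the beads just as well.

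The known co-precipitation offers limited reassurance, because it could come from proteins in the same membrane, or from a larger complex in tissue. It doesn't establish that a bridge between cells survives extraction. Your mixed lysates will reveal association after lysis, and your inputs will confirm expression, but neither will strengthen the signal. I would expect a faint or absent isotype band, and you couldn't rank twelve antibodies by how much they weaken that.

It would be natural to blame the extraction alone, and nothing you have described would lead me to another remedy. Limited experimental evidence on this pair, however, points to a requirement that could not have been foreseen. Recovery of a neighbour's neuropilin 1 can depend on the β8 cell expressing added neuropilin 1 of its own, with no detectable band otherwise. That is a qualitative observation in overexpressing cells, and its explanation remains open. If it holds for you, preserving complexes more carefully would not supply the missing protein.

Don't order the antibodies or make the maxipreps yet. Using miniprep DNA, give your V5-β8 cells an untagged neuropilin 1 plasmid as well, and keep the FLAG version exclusively in the other dish. Mix after 24 hours and harvest 48 hours later, with your present β8-only co-culture beside it for comparison. Judge the FLAG signal relative to recovered V5, against matching mixed lysates and empty-vector neighbours. If the co-expressing cells give a clear band with room to measure a partial loss, scale up all three plasmids and order the panel.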